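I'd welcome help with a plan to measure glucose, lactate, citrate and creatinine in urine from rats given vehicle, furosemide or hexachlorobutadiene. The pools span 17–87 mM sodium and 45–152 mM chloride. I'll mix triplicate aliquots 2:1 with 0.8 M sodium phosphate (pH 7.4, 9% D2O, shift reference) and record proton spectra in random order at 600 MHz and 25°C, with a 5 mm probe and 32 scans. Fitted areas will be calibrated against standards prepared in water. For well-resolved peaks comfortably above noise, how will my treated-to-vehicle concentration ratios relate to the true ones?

The detail that stands out is your strong buffer, which sets most of the salt load in every tube. Salt matters because a conductive sample loads the probe, lengthening the 90° pulse and weakening the signal. To distort your ratios, though, that loading would have to differ substantially between groups.

After mixing, each tube contains about 0.27 M phosphate and roughly 0.48 M sodium from the buffer. The urine adds only 11–58 mM sodium and 30–101 mM chloride. As a rough estimate, that spread changes conductivity by 10–20%, and signal changes much less than proportionally, so I would expect differences of several percent in a 5 mm probe, well short of 15%. Slight broadening lowers peak height while preserving fitted area, and the fit can accommodate small movements of the citrate peaks. Routine tuning, matching, shimming and pulse calibration are sufficient.

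Standards in plain water may respond more strongly than the buffered samples, which could make absolute concentrations read low. However, the same calibration factor applies to treated and vehicle urine for each metabolite, so it cancels when you divide. Incomplete relaxation largely cancels too, given identical acquisition settings.

Your treated-to-vehicle ratios should therefore track the true concentration ratios closely, to roughly 5–10% for strong, resolved peaks, and you can run the plan as written. Furosemide will really dilute the urine, so report creatinine-normalised ratios alongside them if you also want to compare excretion.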